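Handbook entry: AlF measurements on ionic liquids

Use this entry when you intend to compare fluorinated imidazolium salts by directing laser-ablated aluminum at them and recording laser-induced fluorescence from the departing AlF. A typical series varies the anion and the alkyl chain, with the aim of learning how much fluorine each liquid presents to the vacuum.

1. **Pair each liquid with the bistriflimide of its own cation.** Alternate them at the intended fluence and integrate the AlF signals. This matters most, because simulated exposure can mispredict signal more than tenfold. Triflate is 10–15 times weaker than bistriflimide, whereas tetrafluoroborate is about as bright as bistriflimide with far less fluorine exposed.

2. **Include every new condition in that check.** The pattern applies to ethyl- and octyl-methylimidazolium at 320 K with 532 nm ablation, near 42 J/cm² for triflate and at both 11 and 42 J/cm² for tetrafluoroborate. Other ions, mixtures and temperatures remain open questions.

3. **Compare the signal ratio with the simulated exposure ratio.** Agreement lets you schedule that pair from simulation. A large gap means scheduling from the measurement. Test purity if the gap is unexpected, but a different source will not cure weak ethyl-methylimidazolium triflate.

4. **Run weak producers at 42 J/cm².** This makes triflate measurable, though still dim, and roughly triples the other two signals relative to 11 J/cm². The price may be poorer surface sensitivity.

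5. **Test sampling depth at both fluences.** Set yield ratios beside simulated outer-surface exposure and bulk fluorine density, since yield does not translate into exposure even for one anion. Changing ethyl to octyl removes most exposed fluorine from bistriflimide and tetrafluoroborate but only about 20–40% of their signal. They generally sit closer to the bulk prediction, perhaps because aluminum penetrates the liquid. Triflate follows neither prediction and does not decline with chain length.

6. **Confirm any depth claim separately.** Movement toward the surface prediction at low fluence hints at surface sensitivity but might be accidental. Bistriflimide shows this movement, and its low-fluence chain-length ratio agrees with low-energy ion scattering. Tetrafluoroborate shows no such movement.

Book the full series only after step 3 has fixed the averaging time for every pair.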